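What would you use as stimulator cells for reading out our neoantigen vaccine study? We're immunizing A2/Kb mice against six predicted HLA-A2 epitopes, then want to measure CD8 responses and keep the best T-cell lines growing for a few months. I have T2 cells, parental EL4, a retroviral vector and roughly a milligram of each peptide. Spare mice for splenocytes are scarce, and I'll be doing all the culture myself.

I'd use your retroviral vector to make one stable EL4 line expressing A2/Kb, then pulse it with each peptide as needed. That gives you unlimited stimulators that engage mouse CD8 through the Kb α3 domain and match your mice, assuming they are on C57BL/6. T2 cells engage mouse CD8 poorly, so they can miss weaker responses, and repeated use risks expanding xenoreactive cells. Start now, allow three to four weeks, sort for A2 with BB7.2 and freeze plenty.

The initial readout needs no added stimulators, because each immunized spleen supplies its own. Add peptide at 1 to 10 µg/mL to 200,000 to 400,000 splenocytes per ELISpot well, and confirm CD8 responses by intracellular IFN-γ staining. Start the lines from the same spleens with about 1 µg/mL peptide, adding 20 IU/mL IL-2 after two days.

Restimulate every 7 to 14 days with roughly one EL4-A2/Kb cell per two to five T cells. Pulse with 0.1 to 1 µg/mL peptide for an hour and wash, since excess peptide favors low-avidity cells. Arrest the stimulators with about 100 Gy or mitomycin C at 50 µg/mL for 45 to 60 minutes, washing thoroughly, and keep a stimulator-only well because surviving EL4 will take over. If lines flag, irradiated splenocytes from ordinary B6 mice will do as feeders.

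Both the mice and EL4 also express Kb and Db, so test each line against pulsed parental EL4 before calling it A2-restricted. Recognition of pulsed T2 is useful confirmation. If transduction stalls, frozen surplus splenocytes from your control mice can cover the first restimulations.

A milligram of peptide is ample for culture, but immunizations at 50 to 100 µg each will consume it quickly, so reserve 200 µg in DMSO aliquots first. To keep the workload manageable, freeze every line early and maintain only the best one or two per epitope.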